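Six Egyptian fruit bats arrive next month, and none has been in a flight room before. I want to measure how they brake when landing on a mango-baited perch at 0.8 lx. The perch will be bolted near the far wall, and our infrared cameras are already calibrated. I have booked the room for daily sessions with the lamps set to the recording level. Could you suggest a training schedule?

The usual schedule uses test lighting throughout, but naive bats may never learn the perch's location that way, even though they can reach a familiar perch in near darkness. They probably learn the layout by sight, although the evidence is thin.

Start at about 28 lx. Let the bats discover the mango, then release them from varied spots until each lands successfully on 80% of trials for two consecutive days. Drop to 0.8 lx, move nothing, and retrain to that standard. Record braking only after a bat passes this second stage.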